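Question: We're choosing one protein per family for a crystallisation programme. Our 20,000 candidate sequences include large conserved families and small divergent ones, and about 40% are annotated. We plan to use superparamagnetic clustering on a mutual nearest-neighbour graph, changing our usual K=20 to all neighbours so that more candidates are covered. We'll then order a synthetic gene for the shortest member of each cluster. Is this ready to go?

Best answer: I'd hold the order. You're extending your reach with a switch that also alters how the items already within reach are grouped. Gains at the margin can then conceal losses in the core, and a coverage figure won't reveal them.

Your conserved families will pick up edges along with the divergent ones. Accuracy falls at large fixed K, probably because those edges make neighbouring families run together. If two share a cluster, you'll buy one gene and leave the other family without a target.

Inspecting the newly covered proteins won't be enough. They can be mostly correct while the previously clustered ones produce most of the added errors. That division hasn't been widely measured, so use your annotations to score proteins shared between the runs, gained and lost.

To get the coverage, begin at K=2 and scan from near zero temperature until all clusters melt. Collect the leaves, those that melt without yielding two or more subclusters of at least three members. Freeze them, and let the member with the lowest summed distance stand in for each. Cluster the stand-ins with all unassigned proteins at K=6, and repeat at 20, 64 and all neighbours, honouring each protein's earliest assignment. Check error against fixed-K runs as you go, since early mistakes are frozen too, and choose your genes from the last stage that is accurate enough, first merging leaves that belong to the same family, because small K can split a large family and leave you buying several genes for it.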